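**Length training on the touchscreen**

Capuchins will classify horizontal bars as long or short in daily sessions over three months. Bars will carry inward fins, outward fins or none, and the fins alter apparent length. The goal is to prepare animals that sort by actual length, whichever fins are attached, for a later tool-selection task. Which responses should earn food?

1. Check the goal before setting rewards. Paying for physical accuracy erases the measured illusion in simulated learners with separate criteria per context, which is a problem when the illusion is what you want to measure. Here, compensating for the fins is the desired skill.
2. Interleave all fin types and track accuracy for each, so that remaining errors are visible.
3. Use one physical length boundary throughout, because a boundary that followed the animal's bias would pay for those errors. Reward true length as usual.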